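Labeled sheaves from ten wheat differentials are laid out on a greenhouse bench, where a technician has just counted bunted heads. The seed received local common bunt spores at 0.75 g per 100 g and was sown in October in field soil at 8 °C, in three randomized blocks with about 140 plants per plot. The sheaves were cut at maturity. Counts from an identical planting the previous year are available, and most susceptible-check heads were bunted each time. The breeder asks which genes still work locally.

Each head records a contest between fungus and host that began in the seedling. The share of diseased heads therefore reflects the line, the spores and the surroundings in which the plant developed. A threshold is meaningful when those surroundings match the ones it was intended for.

The 10% rule can mislead when inoculated seedlings spend many weeks in constant artificial cold and then mature indoors, because some resistances that work outside then appear to fail. These plants, however, stood in the field from October until maturity. The greenhouse served only as a place to count them, so the ordinary calculation applies.

1. For each plot, let n be all heads and b be those with at least one bunted spikelet. A partly bunted head counts because the fungus succeeded in reaching it.
2. Since b/n estimates the chance that a head is diseased, percentage incidence is I = 100 × b/n.
3. Average the three plots for each line within each year. Randomized replication guards against patchy ground, while keeping the years apart shows whether the outcome repeats.
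4. Verify disease pressure, because a clean line might simply have escaped infection. A susceptible check below roughly 50% would cast doubt on passes. This one cleared that level twice.
5. If I exceeds 10% in both years, report the gene as overcome. If it stays at or below 10% in both, report it as effective.
6. If the years disagree or a value sits close to the boundary, plant that line in the field again. Heads on one plant tend to share their fate, so a large head count is less precise than it looks.

The breeder can act on these classifications without any environmental adjustment or indoor confirmation. They describe the spores that were applied, so dwarf bunt and collections from other regions need their own tests.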